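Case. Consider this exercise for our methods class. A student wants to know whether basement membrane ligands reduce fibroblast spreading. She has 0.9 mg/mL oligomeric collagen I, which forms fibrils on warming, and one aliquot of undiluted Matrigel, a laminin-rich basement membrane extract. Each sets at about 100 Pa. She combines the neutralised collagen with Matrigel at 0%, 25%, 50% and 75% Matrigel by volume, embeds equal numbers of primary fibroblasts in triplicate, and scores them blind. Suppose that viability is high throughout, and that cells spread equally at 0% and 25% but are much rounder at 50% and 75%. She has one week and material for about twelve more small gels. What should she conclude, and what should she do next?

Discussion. The tempting reading is that basement membrane ligands suppress spreading above some threshold. High viability argues against dying cells, and blind scoring against observer bias. But that reading also needs the mixtures to be physically equivalent, and the 100 Pa figure describes only the two pure materials.

Consider what mixing does. Collagen falls from 0.9 mg/mL to about 0.68, 0.45 and 0.23 mg/mL, while the Matrigel is diluted too. They form different networks, each of which generally weakens steeply on dilution, so a blend could be softer than either parent. Even at equal bulk stiffness, fibroblasts spread by gripping and pulling on connected fibrils. If those become too sparse between 0.68 and 0.45 mg/mL, she would see exactly this pattern without any inhibitory signal.

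A ligand threshold could also produce it. However, the collagen is dilute to begin with, and 25% Matrigel already supplies abundant laminin with no visible effect. I therefore think loss of the collagen scaffold is somewhat more likely, though her data cannot separate the explanations.

Repeating the series would preserve that ambiguity, and measuring stiffness alone would miss fibril connectivity. She also cannot hold collagen at 0.9 mg/mL while adding Matrigel, because that is her stock concentration. She can hold it at 0.45 mg/mL, where rounding first appeared, by making up the volume with buffer.

For now, she should conclude only that replacing half or more of the collagen with Matrigel reduces spreading. I would spend the twelve gels on triplicates of 0.45 mg/mL collagen containing 0%, 25% and 50% Matrigel, plus the original 0.9 mg/mL collagen as a reference. She should score only cells suspended well above the dish, since cells may sink through a weak gel and spread on the bottom.

If cells round up in buffer-diluted collagen, dilution is sufficient to explain her original result. If they spread there but round up as Matrigel is added, Matrigel itself contributes, although it could do so by filling pores as well as through its ligands.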